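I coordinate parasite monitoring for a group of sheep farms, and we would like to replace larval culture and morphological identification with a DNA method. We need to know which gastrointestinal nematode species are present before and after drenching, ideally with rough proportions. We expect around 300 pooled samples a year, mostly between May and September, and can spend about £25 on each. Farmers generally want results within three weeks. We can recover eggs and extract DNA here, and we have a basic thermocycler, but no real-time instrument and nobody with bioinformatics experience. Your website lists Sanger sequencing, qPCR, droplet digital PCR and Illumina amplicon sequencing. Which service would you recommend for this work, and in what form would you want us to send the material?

I recommend Illumina ITS-2 amplicon sequencing, known as nemabiome analysis, which gives species and rough proportions together. Sanger cannot resolve mixtures, while qPCR or droplet digital PCR suits urgent questions about a few species.

Send about 20 µl of DNA per pool, chilled in sealed tubes, ideally from 1,000 or more eggs. Record egg numbers, since sparse post-drench samples give unreliable proportions, and keep doing egg counts to measure efficacy. Check amplification with NC1 and NC2 primers before posting.

Your budget and deadline are plausible with fortnightly batches of about 25 to 30 on shared runs, so ask us to confirm both in a quote that includes analysis and a species table. Running the first PCR yourselves with adapter-tailed primers may reduce the price. Before May, compare about 20 samples with larval culture.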